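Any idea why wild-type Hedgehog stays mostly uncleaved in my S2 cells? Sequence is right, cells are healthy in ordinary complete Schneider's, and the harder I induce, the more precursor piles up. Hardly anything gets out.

Most likely you're making more Hh than the cells have cholesterol to process. The precursor has to fold and react with cholesterol in the ER, and largely stays there until it does. Fly cells can't make sterols, and serum can supply enough for healthy growth but too little for overexpressed Hh, so stronger induction just adds to the backlog.

Add a water-dispersible cholesterol concentrate for cell culture, starting up to five days before induction and including it in the induction medium. The gain depends on your serum and construct, so try 0, 0.5×, 1× and 2× the supplier's strength, watching for toxicity. Include a carrier-only well if you can, since cyclodextrin may affect release itself. If cleavage improves, keep supplementing, and secretion should rise too.

In the same experiment, vary the induction. Assuming you're using the metallothionein promoter, try 0, 25, 100 and 500 µM copper for 24 hours and compare the 45 and 20 kDa bands. Use the lowest dose giving plenty of mature protein and collect for longer. If neither helps and you have a C-terminal tag, try removing it, as it may disturb the processing domain.

Poor release is partly normal, because correctly processed Hh carries two lipids and clings to membranes. Judge cleavage from the lysate, and keep serum in the collection medium, since lipoproteins help carry Hh off the cells.

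If you just need active ligand in the medium, express HhN, ending at residue 257. It bypasses cleavage, needs no supplement and is secreted much better, though it lacks the cholesterol modification.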